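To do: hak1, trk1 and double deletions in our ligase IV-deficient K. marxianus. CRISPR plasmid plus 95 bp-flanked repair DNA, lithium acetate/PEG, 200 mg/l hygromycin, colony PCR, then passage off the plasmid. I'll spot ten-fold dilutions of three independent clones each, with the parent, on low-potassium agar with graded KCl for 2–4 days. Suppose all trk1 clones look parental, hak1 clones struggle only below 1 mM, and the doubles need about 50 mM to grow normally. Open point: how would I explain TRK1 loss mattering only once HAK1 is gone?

Each single mutant shows what the remaining transporter can do. The trk1 clones look parental, so Hak1 is sufficient across the range tested. The hak1 clones struggle only below 1 mM, so Trk1 is sufficient at moderate potassium but cannot scavenge as well. The doubles need about 50 mM, which suggests that only low-affinity, nonspecific uptake remains.

Could a stray mutation from editing or passaging cause the double's defect? It would have to arise in all three independent doubles, give a defect that KCl rescues, and be absent or silent in the singles, which went through the same procedure. Random changes are very unlikely to do that. A recurrent off-target cut is also a poor explanation, since the guides are shared with the singles and, without ligase IV, such breaks would mostly be repaired faithfully or kill the cell. I can attribute the phenotypes to the deletions.

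The sensible model is unequal redundancy. Hak1 is the high-affinity transporter and covers everything Trk1 does on these plates, so removing Trk1 alone costs no visible growth. Once Hak1 is gone, Trk1 carries most of the uptake, and removing it raises the requirement from about 1 mM to about 50 mM, roughly fiftyfold.

TRK1 therefore encodes a working potassium uptake route whose loss is masked by HAK1. Either transporter supports growth from about 1 mM upwards, and only Hak1 supports normal growth below that.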